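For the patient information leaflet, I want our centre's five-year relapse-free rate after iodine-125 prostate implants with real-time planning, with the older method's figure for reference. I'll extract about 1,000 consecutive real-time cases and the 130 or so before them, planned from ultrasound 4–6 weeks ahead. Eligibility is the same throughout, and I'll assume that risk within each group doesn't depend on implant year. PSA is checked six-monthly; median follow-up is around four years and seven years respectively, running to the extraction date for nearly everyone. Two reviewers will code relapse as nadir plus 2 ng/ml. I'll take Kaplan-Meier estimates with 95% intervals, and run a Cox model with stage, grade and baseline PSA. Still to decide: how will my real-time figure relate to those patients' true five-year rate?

The real-time Kaplan-Meier figure should estimate those patients' true five-year biochemical relapse-free rate without material bias.

Shorter follow-up would flatter the newer method if I simply divided relapses by patients. Kaplan-Meier instead counts each man only while he is observed, which works provided those censored have the same outlook as those still followed. Here censoring is almost entirely set by the extraction date, and risk is assumed not to depend on implant year, so earlier real-time patients fairly represent later ones. Relapses after five years do not affect either group's five-year rate, and nadir plus 2 is dated when reached, without backdating.

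With a median follow-up of four years, roughly 300–400 men might still be at risk at five years. If the rate is near 90%, the 95% interval would be roughly ±2–3 percentage points, against ±5–6 for the older group.

I'll read both curves at five years and give the leaflet figure as the number of men in 100 free of PSA relapse, with its range.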